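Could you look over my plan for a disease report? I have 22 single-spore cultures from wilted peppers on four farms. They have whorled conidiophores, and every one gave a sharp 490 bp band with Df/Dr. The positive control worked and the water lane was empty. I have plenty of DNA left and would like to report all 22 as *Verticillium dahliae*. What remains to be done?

Sequence all 22 before naming them. *Gibellulopsis nigrescens* also occurs on pepper, looks similar and can readily give that band. *V. isaacii* and *V. longisporum* A1/D1 can amplify too, and neither of your controls tests specificity.

Amplify and sequence ITS with ITS1/ITS4, repeating poor reads and repurifying mixed cultures. Align against authenticated sequences of the ten *Verticillium* species and *G. nigrescens*, trim to equal length, and make a bootstrapped tree with *Gibellulopsis* as the root. Trust that placement over the band or the top database hit. Settle doubtful cases with actin or elongation factor 1-alpha.

Next run A1f/A1r, because *V. longisporum* A1/D3 shares the *V. dahliae* ITS type. Report *V. dahliae* where the sequence groups with its references and the 310 bp A1 product is absent while the positive control amplifies. Until then, write "presumptive *V. dahliae*; *G. nigrescens* not excluded".

Most of your names may well hold, but the error rate is poorly established. Running known *G. nigrescens* DNA with Df/Dr will check for cross-reaction under your conditions.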